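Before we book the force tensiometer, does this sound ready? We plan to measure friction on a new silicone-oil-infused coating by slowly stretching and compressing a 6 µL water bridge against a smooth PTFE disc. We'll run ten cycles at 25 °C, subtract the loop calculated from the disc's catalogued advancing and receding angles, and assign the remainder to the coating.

Not yet, because your subtraction assumes that the reference stays unchanged while connected to a source of mobile lubricant. That lubricant can cross the bridge and, on a partly wetted solid, probably heap up into a ridge that pins.

If your disc is affected, its extra hysteresis will be charged to the coating, which will look worse than it is.

Oil needn't make a hydrophobic solid slippery. Methylated glass under glycerol–water shows roughly twice its dry angle range and loses its plateaus, leaving the infused end to slide. PTFE needs its own check. Cycle a sessile drop's volume on a spare disc before and after oil contact, and look for dyed oil crossing a trial bridge. Record angle and radius at both ends. If the disc's range widens, abandon the subtraction and judge the coating by its own advancing and receding angles.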